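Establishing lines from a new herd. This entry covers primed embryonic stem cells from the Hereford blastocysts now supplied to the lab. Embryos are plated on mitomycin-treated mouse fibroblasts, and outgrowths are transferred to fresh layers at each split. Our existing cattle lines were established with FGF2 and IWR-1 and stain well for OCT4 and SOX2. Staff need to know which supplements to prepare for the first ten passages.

Use the standard recipe, including 2.5 µM IWR-1.

1. Note the substrate. Withdrawal and a WNT agonist challenge become worthwhile on vitronectin with FGF2 and Activin A, where established lines can keep their markers uninhibited for at least four passages. Results vary between labs, so check any line you later move there.
2. Add IWR-1 at every feed here. These outgrowths stay on fibroblasts, which appear to provide the WNT it blocks.
3. Stain for OCT4 and SOX2 on the normal schedule, to confirm that each new line retains both.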